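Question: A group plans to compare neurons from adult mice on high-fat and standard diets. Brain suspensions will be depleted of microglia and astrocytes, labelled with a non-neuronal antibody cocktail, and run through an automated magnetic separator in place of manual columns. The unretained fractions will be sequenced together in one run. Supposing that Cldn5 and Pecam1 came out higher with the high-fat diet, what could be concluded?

Model answer: Differences between sequencing runs cannot explain it, as there is only one.

The fraction, however, is identified solely by what was taken out. Any insufficiently tagged cell stays in such a fraction, so a change in its composition can imitate a change in gene regulation. Both genes are endothelial markers. The high-fat samples might simply carry more vessel cells, and induction in neurons cannot be concluded.

On manual columns, the cocktail can achieve at least 90% purity, yet some laboratories find leftover endothelium or oligodendrocytes. Whether this instrument leaves them needs testing. The group should first assay Cldn5, Pecam1 and Olig2 against Map2 in pilot fractions. For residual endothelium, 10 µL of CD31 MicroBeads added with the anti-biotin beads is a starting point, and should lower the vascular signal. For oligodendrocytes, prior anti-O4 depletion is worth trying. Because recovery spans roughly 24,000 to 450,000 cells or more, they should measure theirs, and use low-input libraries throughout if RNA is scarce.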